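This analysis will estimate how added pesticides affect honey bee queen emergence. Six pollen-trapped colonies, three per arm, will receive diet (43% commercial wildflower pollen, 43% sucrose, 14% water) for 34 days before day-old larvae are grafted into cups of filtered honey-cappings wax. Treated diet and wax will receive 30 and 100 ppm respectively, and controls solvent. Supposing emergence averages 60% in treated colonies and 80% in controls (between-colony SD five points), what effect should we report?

We will report that adding pesticides to diet and wax reduced queen emergence by 20 percentage points, from 80% to 60%, a 25% relative reduction. With colonies as replicates, the standard error is 4.1 points, giving a 95% confidence interval of about 9–31 points on four degrees of freedom.

Residues in the starting pollen and wax could narrow the contrast if they approached our doses. However, these are typically in the parts-per-billion to low parts-per-million range, with cappings wax relatively clean, against additions of 30 and 100 ppm. Both arms also share that background. The difference therefore stands as the effect of the combined added exposure.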